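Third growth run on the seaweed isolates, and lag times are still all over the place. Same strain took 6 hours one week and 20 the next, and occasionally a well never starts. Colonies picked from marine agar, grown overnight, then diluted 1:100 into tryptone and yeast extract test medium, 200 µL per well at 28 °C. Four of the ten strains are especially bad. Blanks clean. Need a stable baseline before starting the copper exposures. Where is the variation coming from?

My best bet is the inoculum: overnights started from colonies reach different densities and spend different times in stationary phase. Use plates of a fixed age, subculture each overnight into test medium, and inoculate from exponential growth at an OD600 of 0.01.

Also check the salts. Tryptone and yeast extract supply little sodium, magnesium or calcium, so the transfer could be shocking or killing cells. If yours lacks sea salts, make it in artificial seawater. Clumping could also explain the dead wells, so look for flocs and mix thoroughly.

To separate these, run the four bad strains on one plate, comparing overnight and exponential inocula, with and without sea salts. Fill the edge wells with water to limit evaporation. Settle the medium before adding copper, since tryptone and yeast extract bind it strongly.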